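Dear colleague,

A treatment can change a readout without changing the thing it stands for. The dye resazurin estimates cell number because living cells make it fluorescent. Yet anti-androgen drugs can brighten hormone-starved prostate cancer cultures that haven't grown, apparently because each cell converts more dye. Any drug that reaches the signal-making machinery might disguise itself this way.

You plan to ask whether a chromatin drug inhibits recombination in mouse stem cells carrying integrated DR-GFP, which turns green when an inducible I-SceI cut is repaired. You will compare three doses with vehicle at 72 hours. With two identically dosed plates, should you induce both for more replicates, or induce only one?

Your drug, too, acts on the cells that make your signal. Green cells stand for repair as dye stood for growth, and any that the drug creates without I-SceI would conceal inhibition. Here that is only a suspicion, but the BET inhibitor birabresib does produce such fluorescence in a glioblastoma line with the related EJ2-GFP reporter, for reasons still unknown.

So induce only one plate, since replication cannot remove background. Read the uninduced plate first, and if your nuclease is leaky, use reporter cells that lack it. Do this for every drug and reporter. If drug and vehicle match, make your usual comparison. If background rises appreciably, remeasure at 24 hours with pre-cut, non-replicating plasmids, normalized to intact plasmids under each treatment, before concluding anything about recombination.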